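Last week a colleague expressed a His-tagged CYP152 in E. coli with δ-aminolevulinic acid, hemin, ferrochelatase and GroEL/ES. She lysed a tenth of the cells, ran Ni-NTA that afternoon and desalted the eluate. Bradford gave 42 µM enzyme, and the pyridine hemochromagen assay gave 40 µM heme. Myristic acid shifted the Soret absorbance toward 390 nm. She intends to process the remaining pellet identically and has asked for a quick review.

The ratio of 40 µM heme to 42 µM enzyme means about 95% occupancy, and the substrate shift supports heme sitting in the active site. Heavily expressed CYP152s can emerge roughly half empty even from supplemented cultures. When that happens, holding clarified lysate for 16 hours with 0.02 mg hemin per mg total protein brings them to around three-quarters occupancy. Her enzyme is already well above that level, and the remaining cells come from the same harvest, so the extra day offers little. She should purify the rest directly, as planned.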